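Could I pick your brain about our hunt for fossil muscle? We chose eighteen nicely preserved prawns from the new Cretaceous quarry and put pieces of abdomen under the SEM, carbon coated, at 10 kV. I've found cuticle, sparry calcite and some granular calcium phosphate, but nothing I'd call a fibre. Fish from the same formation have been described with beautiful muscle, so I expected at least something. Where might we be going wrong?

My best bet is specimen choice. Handsome prawns can be moults or emptied carcasses, and sparry calcite suggests a cavity. Even well-laminated cuticle can belong to a prawn moult, so check instead for a missing carapace on an otherwise articulated body. Screen the whole collection, scruffy ones included, for gut fills and cream, chalky blocks inside the abdomen.

Preparation comes next, as calcite can hide fibres. Etch a spare lengthwise fracture in 2 to 5% acetic acid for 30 to 60 seconds, rinse, dry and recoat. Locate phosphate with backscatter and EDS at 15 to 20 kV, then image at 5 kV. Look for alignment at a few hundred times magnification, because muscle can look granular close up.

If the phosphate remains shapeless, decay probably outran mineralisation. Try a fish from your own beds as a control. If that also lacks muscle, find out which horizon yielded the published fish and collect there.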